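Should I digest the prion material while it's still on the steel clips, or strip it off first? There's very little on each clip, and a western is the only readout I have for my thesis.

Digest it on the clips, then strip. With so little material, every transfer costs signal, and the hot SDS that strips steel best also destroys PK resistance, so you can't digest meaningfully afterwards.

I'd start like this:

- Put each rinsed clip in a low-binding screw-cap tube with just enough buffer to cover it. Digest with 10 to 20 µg/ml PK for 30 to 60 minutes at 37 °C with shaking.
- Stop with 2 mM Pefabloc or PMSF. Keep the liquid, because PK may release some resistant PrP. On the first run, precipitate it with four volumes of cold methanol and blot it too. If it carries signal, combine that pellet with the eluate from then on.
- Strip the clip in 20 to 30 µl of SDS sample buffer at 95 to 100 °C for 10 minutes, keeping it wetted, and load all of it.
- Use PVDF, a sensitive core antibody such as Sha31 or 6D11 for rodent prions, and a high-sensitivity ECL substrate.

Before using your real samples, try spare infected and normal brain clips, each with and without PK, beside a dilution series of digested homogenate. Choose the lowest PK concentration that clears the normal clips, making sure they give a clear signal without PK. PrP dried on steel can survive digestion as weaker bands at the undigested positions, so don't require the usual 6 to 8 kDa shift. Your strain and clips may still give one, which this trial will show. Either way, count signal as resistant if it persists on infected clips while the normal ones clear, and quantify the whole PrP region, about 17 to 37 kDa.

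If the signal is too faint, pool three to five clips by stripping them successively in the same buffer. Strip one a second time to see how much you leave behind.

Stripping first is better only if you need the classic fragment size or glycoform pattern, or if normal clips won't clear. In that case, sonicate pooled clips in 1% sarkosyl in a sealed tube, digest the eluate and precipitate it, accepting lower recovery.

In the thesis, report blank lanes as below your measured detection limit, because a blot-negative clip can still be infectious and should be handled that way.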